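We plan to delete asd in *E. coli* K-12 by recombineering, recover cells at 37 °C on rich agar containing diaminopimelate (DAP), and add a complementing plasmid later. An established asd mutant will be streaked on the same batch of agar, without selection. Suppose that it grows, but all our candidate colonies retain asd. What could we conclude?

The desired cells must obtain something from their surroundings, and whatever an added substance fails to reach can appear absent. Biofilm clusters, for example, can look hollow, probably because stain misses their centres. A comparable difficulty is suspected in *Vibrio natriegens*, where DAP seems unable to rescue mutants and a complementing gene should go in first.

That explanation requires cells that cannot use external DAP. *E. coli* imports it, rescue of its asd mutants is routine, and the control vouches for the agar. The result therefore points to trouble with editing or selection. Check the cassette, recombinase induction and antibiotic, repeat the deletion on DAP, and complement afterwards as planned.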